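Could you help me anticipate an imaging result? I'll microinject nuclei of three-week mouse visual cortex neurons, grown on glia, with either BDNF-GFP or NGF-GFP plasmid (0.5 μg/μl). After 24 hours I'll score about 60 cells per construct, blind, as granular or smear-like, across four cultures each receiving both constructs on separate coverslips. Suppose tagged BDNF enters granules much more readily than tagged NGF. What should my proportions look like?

Consider what an injected neuron goes through. It spends some minutes outside the incubator, is punctured, and either reseals or dies. Survivors begin making protein within hours. Tagged BDNF passes through the ER and Golgi and accumulates in granules that await a stimulus, while most tagged NGF moves through the constitutive route and looks diffuse. By 24 hours both have had ample time to sort. Transfer to the microscope may provoke some secretion, but erasing the pattern would require emptying most granules, which gentle handling won't do.

Each neuron also receives a different plasmid dose and has its own secretory capacity. A strong expresser may hide BDNF puncta under ER fluorescence or divert some NGF into granules. That will blur individual calls, but to create or erase a large difference, the variation would have to track the construct. With matched injections and about 60 cells each across four shared cultures, that is unlikely.

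You should see mostly granular BDNF-GFP cells and mostly smear-like NGF-GFP cells, with the same direction in each culture. As a rough illustration, that could be 70–90% granular for BDNF against 10–30% for NGF. Those proportions describe cells, so they won't give the fraction of each protein packaged.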